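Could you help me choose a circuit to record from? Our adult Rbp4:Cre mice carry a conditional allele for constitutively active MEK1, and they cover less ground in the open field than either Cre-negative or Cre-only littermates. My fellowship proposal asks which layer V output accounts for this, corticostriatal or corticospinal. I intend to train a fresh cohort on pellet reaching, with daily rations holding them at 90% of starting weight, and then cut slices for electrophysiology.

A short open-field track can come from altered motor circuits or from a mouse that feels unwell, and your cross could produce either. Rbp4:Cre recombines in liver as well as layer V, and activating MEK1 with it enlarges the liver. Neither control group shares that condition. Liver disease can lower locomotion while largely sparing motor learning, so your data cannot yet justify choosing either pathway.

The rations are the more urgent problem. These mutants can sicken and die even at 90% of starting weight, and a heavy liver may conceal wasting. I would reorder the project as follows.

1. Measure liver weight divided by body weight in a few mutants and littermates of recording age, and assay liver for recombination.
2. Drop the rations. Provide sucrose pellets in the home cage for at least a week, followed by two days of chamber habituation and two of shaping.
3. Withhold chow from all groups for just 2-4 hours before a single daily 5-minute session, with free feeding otherwise. Pilot 2 hours, extending toward 4 only if healthy mice seldom reach. Females and longer training need their own pilots.
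4. Inspect body condition daily. At any sign of illness, end fasting and call the veterinarian. Necropsy any mouse that dies, since the cause and frequency of these deaths are unknown.
5. Include mice making at least 20 reaches during shaping. Calculate successes divided by attempts, compare attempts and exclusions across genotypes, and verify that controls learn.
6. Describe your existing result as lower spontaneous activity, possibly from liver pathology, although that link is untested. Set it beside rotarod performance and another driver covering layer V, such as Nex:Cre. Expect little change in either, which weakens a cortical account without eliminating it.

Make your first aim local viral delivery of Cre-dependent active MEK1 to the cortex of Rbp4:Cre mice lacking the conditional allele. If those animals also travel less, you have grounds for pursuing a layer V projection.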